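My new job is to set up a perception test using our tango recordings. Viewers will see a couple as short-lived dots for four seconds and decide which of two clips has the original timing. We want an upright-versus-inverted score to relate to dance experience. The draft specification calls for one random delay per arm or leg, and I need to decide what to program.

One delay per limb leaves every arm and leg moving normally inside itself. In brief displays of two fighters with short-lived dots, that gives nearly equal upright and inverted thresholds, despite its configural appeal. Giving a limb's joints different delays is what makes thresholds roughly double with inversion.

I should therefore program both. I'll keep three random three-joint limbs per dancer and draw three delays. One condition will deal all three randomly among each limb's joints, and its matched partner will give one to each limb. I'll interleave them, flip both clips on inverted trials, and vary the delay spread to reach 75 percent correct. Each viewer then gets an inverted-to-upright threshold ratio per condition.

Is this sure to work? I can rely on the contrast for fighters shown for 1.5 seconds. It isn't established for four seconds of tango, so here it is worth trying with the comparison as my check. If delays within limbs give a reliably larger ratio, I'll use that score for the dance-experience analysis.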